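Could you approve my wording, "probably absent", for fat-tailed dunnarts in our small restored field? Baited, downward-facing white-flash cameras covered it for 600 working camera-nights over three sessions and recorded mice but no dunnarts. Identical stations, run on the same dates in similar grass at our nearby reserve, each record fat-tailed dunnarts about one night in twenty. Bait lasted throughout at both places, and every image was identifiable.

Go ahead with that wording. Blank surveys mislead when cameras record other mammals but seldom detect the target even where it lives. Your reserve stations show that this species readily visits this setup in the same season.

Using their rate, P = 1 − (1 − 0.05)^600, so the chance of detecting a comparable population exceeds 99%. Even a tenth of that rate gives about 95%. Include those figures with your conclusion. No extra trapping is needed. Camera performance is mixed across research groups, so recheck the reserve rate whenever you survey again.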